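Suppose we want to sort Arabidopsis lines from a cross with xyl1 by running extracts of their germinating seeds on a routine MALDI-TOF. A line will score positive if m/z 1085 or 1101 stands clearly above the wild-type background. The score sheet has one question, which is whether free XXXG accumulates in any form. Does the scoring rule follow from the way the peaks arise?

Losing the XYL1 xylosidase lets XXXG build up. During MALDI, that sugar picks up sodium to give 1085 or potassium to give 1101. Germinating xyl1 seed extracts also hold oxidized XXXG, which picks up sodium and likewise gives 1101.

The heavier peak therefore has two possible sources, which matters whenever someone wants to identify or measure the unmodified sugar specifically. This sheet, however, accepts any form of XXXG. Either source, or a blend, leads to the same positive score. The rule follows, so score the lines on either peak as planned.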